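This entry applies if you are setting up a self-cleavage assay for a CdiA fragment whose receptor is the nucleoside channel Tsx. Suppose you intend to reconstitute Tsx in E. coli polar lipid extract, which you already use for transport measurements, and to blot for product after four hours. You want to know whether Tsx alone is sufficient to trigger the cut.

Extract could give a false negative. With an EC93 CdiA fragment and BamA, cleavage can be undetectable in extract but efficient in DMPC (14:0 phosphatidylcholine). Tsx may behave differently, and working transport does not validate the lipid for cleavage. Try DMPC first, at a steady 25 °C, beside a shorter phosphatidylcholine and your extract. Test each with and without Tsx at zero and four hours. Where cleavage fails, check Tsx recovery, folding and orientation. If all fail, check the proteins and their binding. Choose a lipid in which cleavage clearly exceeds that in empty vesicles.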